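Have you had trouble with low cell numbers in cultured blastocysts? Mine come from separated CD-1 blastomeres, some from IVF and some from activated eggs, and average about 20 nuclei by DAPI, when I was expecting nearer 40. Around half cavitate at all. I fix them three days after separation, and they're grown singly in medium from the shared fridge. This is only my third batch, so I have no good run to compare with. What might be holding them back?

My best bet is the culture conditions. Halves from 2-cell embryos can reach about 40 cells by then, and most should cavitate. I'd check these in order:

- Shared medium may be old or alkaline. Use fresh medium, equilibrated overnight under embryo-tested oil. Try a single-step human IVF medium such as SAGE 1-Step, since even KSOM with amino acids can give smaller IVF halves and may fail parthenote halves.
- Single embryos often grow poorly in large drops. Try individual microwells in a shared 20 µl drop, with 5% oxygen if available.
- Separation may be damaging them. Rinse as soon as the zona dissolves, and keep them warm.
- Parthenotes, especially haploids, may lower your average. Score them separately and diploidize with cytochalasin B.

Next time, grow intact IVF embryos and both kinds of halves in the old and new media, since the benefit is uncertain in CD-1. Improvement implicates the medium, even if intact embryos do well in both, while halves alone doing poorly in both suggests handling. If everything lags, check incubator temperature and CO2.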